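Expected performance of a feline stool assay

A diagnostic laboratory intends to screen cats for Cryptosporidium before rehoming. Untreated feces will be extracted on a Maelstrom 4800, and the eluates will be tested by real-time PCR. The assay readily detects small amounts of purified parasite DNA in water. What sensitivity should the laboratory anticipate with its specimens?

Sensitivity may be much poorer, as inhibitors in these extracts can add about six cycles and conceal infections. A target spike running over three cycles later in extract than in water justifies piloting a wash on paired aliquots. In a fume hood, 100 mg of feces is mixed with 1 mL of 2:1 chloroform:methanol and centrifuged, and the solids are drained, dried and extracted. Positives are retained and the delay typically falls by three to four cycles, though negatives still require spike checks. The laboratory should adopt washing when delays decrease and no known positive amplifies later.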